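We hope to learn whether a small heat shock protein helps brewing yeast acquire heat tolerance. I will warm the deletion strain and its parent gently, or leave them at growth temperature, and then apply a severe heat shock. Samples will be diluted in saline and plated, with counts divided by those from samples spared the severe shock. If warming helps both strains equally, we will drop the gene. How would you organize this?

A colony appears only when a cell survives both the heat and the trip to the plate. Your ratio is therefore true survival multiplied by the dilution recovery of shocked cells over that of unshocked cells. If warming changes that multiplier, it can hide or imitate protection, even with tight replicates.

Loss in a routine diluent is known for lactate-grown *Candida albicans* tps1Δ in PBS. Whether your yeast does anything similar is open, so measure it.

Take both strains, warmed and unwarmed, shocked and unshocked. Dilute each sample equally into saline and fresh growth medium, wait 20 minutes, and plate. Divide each saline count by its medium count. Some shortfall may reflect division in the medium, so use the parent as the benchmark.

Keep saline if the counts stay close and the mutant fares no worse than the parent in any group. Otherwise, try 1 M sorbitol, which must pass the same check. Decide whether to drop the gene only from a heat assay run in a diluent that passes.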